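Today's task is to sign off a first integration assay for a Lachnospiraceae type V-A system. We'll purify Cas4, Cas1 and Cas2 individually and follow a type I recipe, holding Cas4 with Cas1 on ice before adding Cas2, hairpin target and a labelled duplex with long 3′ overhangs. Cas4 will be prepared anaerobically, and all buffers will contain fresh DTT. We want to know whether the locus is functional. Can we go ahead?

Oxidation of Cas4 is the obvious fear, but anaerobic preparation and fresh reductant cover it.

What bothers me is that the recipe imports a relationship between two proteins along with its buffer. A partner that stimulates an enzyme in one family may inhibit it in another, perhaps by changing the enzyme or by masking its substrate. Our Cas4 would never meet DNA without Cas1 present, so if inhibition applies, we'd call a working locus inactive.

In Francisella type V-A, separately purified Cas1 stops Cas4 from trimming, and simultaneous mixing yields no detectable integration. I can't assume that ours behaves likewise, so I'll approve the plan only with both orders included. The extra arm gets Cas4 alone, initially 5 µM for 30 minutes at 18 °C, followed by 1 µM Cas1, 5–10 µM Cas2 and target at 30 °C. I'll also examine cleavage with and without Cas1. Inhibition should show as cutting only in its absence, and dependence as cutting only in its presence. That result will decide which order we keep.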